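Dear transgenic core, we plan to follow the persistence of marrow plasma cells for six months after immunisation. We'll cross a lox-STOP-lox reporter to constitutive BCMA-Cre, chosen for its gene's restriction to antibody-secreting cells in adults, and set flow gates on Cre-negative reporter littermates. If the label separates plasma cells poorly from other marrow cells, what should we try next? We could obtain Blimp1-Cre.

Most people would suspect autofluorescence, but your littermate gates already account for that. The weaker point is choosing a marker from mature cells and then relying on it throughout development, when cells in other states may use it too. Reprogrammed rat fat stromal cells offer a comparison: they can display O4, a marker of myelin-forming cells, without becoming them.

In your mice, the unexpected expressers are early embryonic cells, and Cre would hand their label down to every lineage. Other marrow cells would then pass for surviving plasma cells, and even a perfectly specific constitutive Cre would exaggerate persistence by continually labeling newly formed ones.

Expect this cross to label the whole body, probably because BCMA is transiently transcribed at four to eight cells. Skip constitutive Blimp1-Cre, which isn't restricted to plasma cells either. Before ordering another driver, go through its expression one stage at a time, from oocyte to early post-implantation embryo, since a clean direct reporter in adults won't clear it. We suggest CreERT2, induced in adults after immunisation. Validate the first litter using blood, marrow and a non-lymphoid organ. Uninduced controls should stay dark, and induced cells should be CD138+TACI+.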